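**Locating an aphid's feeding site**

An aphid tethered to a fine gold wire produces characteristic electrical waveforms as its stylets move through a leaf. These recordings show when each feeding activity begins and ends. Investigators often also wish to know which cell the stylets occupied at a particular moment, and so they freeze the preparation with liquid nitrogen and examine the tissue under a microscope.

Arrange the leaf with the aphid hanging from its lower surface, and pour onto the upper surface while the desired waveform is running. Although direct pouring should chill the insect sooner, it tends to tear it away together with its stylets. The intervening blade protects against this.

Stylets still remain in only a third to a half of attempts, so N specimens require at least 2N to 3N freezes, before dissection losses. The advantage is known only from experience with small aphids on thin melon leaves. For thicker organs, which may freeze too slowly, first compare retention and tissue preservation.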